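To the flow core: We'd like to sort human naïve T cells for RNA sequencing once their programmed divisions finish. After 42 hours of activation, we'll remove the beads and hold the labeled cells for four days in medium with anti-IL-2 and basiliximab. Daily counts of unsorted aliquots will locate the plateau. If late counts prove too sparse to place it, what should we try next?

Sorter damage is the usual suspect for poor yields, but your counts come from cells that haven't been sorted.

Further upstream, you wait for a process to finish while withholding something needed for survival. That sets up a race between completion and death. Here, IL-2 starvation can empty the wells before the plateau is clear, and scaling up would still leave you sequencing the minority that withstands it.

We suggest adding recombinant IL-2 at 31.6 U/mL when you replate, keeping anti-IL-2 (MQ1-17H12) at 5 µg/mL and basiliximab at 1 µg/mL. Surprisingly, this dose outstrips the antibodies' neutralizing capacity yet rescues cells without extending division. Don't drop basiliximab, since that result can't be assumed with CD25 available. Before the sort, bring us a small time course with and without the added IL-2. If survival improves and division matches wherever both are measurable, we'll sort at the supplemented culture's plateau.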